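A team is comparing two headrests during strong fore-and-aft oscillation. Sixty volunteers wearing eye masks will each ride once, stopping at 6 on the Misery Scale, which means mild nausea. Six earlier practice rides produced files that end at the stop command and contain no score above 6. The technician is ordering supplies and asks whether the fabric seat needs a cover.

Question 1. Does the stopping point keep the seat clean?

No. The scale ranks symptoms without timing them, and mild nausea can give way to vomiting inside 30 seconds, even after steady ratings. The practice files omit that period. Even six riders confirmed to have no events would permit a risk of roughly 3/n, or one half.

Question 2. What should the team expect with this rule?

Multiplying 60 riders by a working range of 6–25% gives about four to fifteen who retch or vomit. Covers, bags, cleaning time and consent should reflect fifteen. The range is poorly established, so the team should pilot with observation through recovery and count events for each rider and ride.

Question 3. What if vomiting is unacceptable?

They should halt before nausea, at the first score of at least 5, or at 4 if they will sacrifice more data. These limits are untested and may still allow cases. Riders should call out changes instantly, and a reassuring trend must never earn extra exposure.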